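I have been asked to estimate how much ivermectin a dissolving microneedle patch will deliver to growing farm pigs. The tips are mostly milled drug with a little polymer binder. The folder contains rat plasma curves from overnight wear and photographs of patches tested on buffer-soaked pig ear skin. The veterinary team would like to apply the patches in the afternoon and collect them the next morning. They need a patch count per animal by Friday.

A count based on slightly discounted rat delivery could be wrong twentyfold or more. These barely soluble tips must hydrate and separate, or they leave with the backing. Soaked ears supply plenty of water, whereas thick, living pig skin may take days to do the same job. I am extrapolating from thin minipig evidence, so I need to check in our own animals.

I will request a pilot with the final patch and dressing, worn for 24, 48 and 72 hours. I will image insertion if possible, inspect used patches microscopically, and assay patches, dressings and wipes. Load minus recovered drug only gives me a ceiling.

I need plasma just before removal, frequently afterward, daily for a week and then weekly. With intravenous data, the absorbed fraction is (patch AUC / loaded dose) / (intravenous AUC / intravenous dose), where AUC is the area under the plasma curve.

I will pick the shortest tolerated wear at which tips are gone, residual drug plateaus and exposure outlasts removal. The patch count must wait for that.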